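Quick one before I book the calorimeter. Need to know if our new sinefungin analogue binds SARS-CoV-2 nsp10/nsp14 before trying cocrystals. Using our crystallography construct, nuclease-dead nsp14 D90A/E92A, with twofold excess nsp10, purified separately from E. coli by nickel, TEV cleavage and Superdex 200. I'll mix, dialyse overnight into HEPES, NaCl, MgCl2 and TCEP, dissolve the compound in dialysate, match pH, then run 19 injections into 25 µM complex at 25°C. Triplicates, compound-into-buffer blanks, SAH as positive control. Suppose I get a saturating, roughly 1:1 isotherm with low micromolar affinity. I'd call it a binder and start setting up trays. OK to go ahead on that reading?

Your construct would be a concern if the mutations touched the pocket you are targeting. D90A and E92A disrupt catalytic metal binding in the exonuclease domain, whereas a sinefungin analogue should occupy the SAM site in the separate N7-methyltransferase domain. That site should remain intact, and SAH checks it directly. This is also the protein you intend to crystallise, so it is the relevant one to measure.

The excess nsp10 could in principle bind compound or contribute heat as the complex re-equilibrates. However, nsp10 has no SAM pocket, and the methyltransferase site does not depend on it, so incomplete complex formation should matter little. The modest dilution during titration is unlikely to mimic a saturating curve at one equivalent. Binding to nsp10 generally would also tend to give a stoichiometry nearer two.

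Buffer mismatch and compound dilution are the other obvious sources of false heat, particularly with an ionisable ligand. Dissolving in dialysate, matching pH and running blanks address both. Proton exchange with HEPES could alter the apparent enthalpy, but that heat would still be reporting binding. Cofactor carried over from E. coli could lower the apparent affinity or site count, though purification and overnight dialysis should remove most of it, and it would not readily create a false positive.

The concentration suits the result you describe. For a dissociation constant of 1 to 5 µM, 25 µM complex gives a c value of roughly 5 to 25, enough to establish saturation and approximate stoichiometry. The isotherm will not prove where the compound sits or that it inhibits the enzyme, but you are claiming neither, and a structure should settle the location.

Go ahead as planned. With that isotherm, unremarkable blanks and a working SAH control, I would be confident calling it a binder and setting up trays.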